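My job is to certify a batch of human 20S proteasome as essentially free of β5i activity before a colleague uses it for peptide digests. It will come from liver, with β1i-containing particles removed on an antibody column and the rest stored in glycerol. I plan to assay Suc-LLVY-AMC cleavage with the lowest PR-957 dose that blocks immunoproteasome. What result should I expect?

I'd be testing for leftovers with a dose chosen on something I've already removed. If the leftovers have a higher threshold, a small response will understate them. It reminds me of rat lymph vessels, where a pressure gradient that quiets short segments usually does nothing to healthy long ones, probably because they experience less shear.

The column takes out immunoproteasome and β1i–β2–β5i, but lets β1–β2–β5i through. I therefore expect modest inhibition that makes the batch look cleaner than it is, with the surviving β5i passing for standard enzyme.

That remaining intermediate happens to be the β5i subtype that needs the most PR-957. This is known only from engineered cells, so I'll measure the shift myself. I'll titrate a purified β1–β2–β5i reference and standard proteasome from 10 nM to 10 µM under identical conditions, and test the batch at a dose that fully blocks the first and spares the second. I'll also blot for β5i before signing anything.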